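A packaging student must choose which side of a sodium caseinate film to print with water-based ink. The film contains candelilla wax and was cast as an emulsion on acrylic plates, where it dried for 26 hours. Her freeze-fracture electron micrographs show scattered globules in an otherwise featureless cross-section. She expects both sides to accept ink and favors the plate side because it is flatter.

The 26-hour drying period gave the wax ample time to move, and the only evidence of where it ended up is a fractured edge.

**1. Do her micrographs show that the plate side is free of a wax layer?**

They do not. Contrast on a metal-coated fracture comes largely from relief, so neighboring regions rich in wax and in protein may appear seamless. Globules can remain in the middle while other wax gathers at both faces, where it could repel ink. Buoyancy does not guarantee a clean underside, which may even carry the thicker deposit.

**2. What should she do before choosing?**

She should add Sudan III to the wax, emulsify it and cast on the same plates with the same drying schedule. A vial of that emulsion should stand at the drying temperature for at least 26 hours, since colored cream would signal a tendency to separate.

Most importantly, she should cut across the dyed film and look for red bands at each face by differential interference contrast microscopy near 200×. A caseinate film without wax will help her recognize optical fringes at the edges.

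Next, she should scan several fields on each face by SEM at 1000–2500×, watching for patches of porous crust or unevenly coated protein particles. Finally, she should compare water contact angle and gloss on both sides, plus vapor permeability, with the unwaxed film. Those values only corroborate the microscopy, because they also depend on texture and lipid chemistry.

**3. How should the findings guide printing?**

Red bands together with interior globules indicate a partly stratified film that retains some dispersed wax. Any banded face may need surface treatment or another ink. Color throughout the section, with surface checks in agreement, justifies calling the wax dispersed and trying the flatter side first. Either way, she should confirm ink adhesion directly. Evidence that SEM misses layers is qualitative and confined to one formulation, so her own sections must settle the matter.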